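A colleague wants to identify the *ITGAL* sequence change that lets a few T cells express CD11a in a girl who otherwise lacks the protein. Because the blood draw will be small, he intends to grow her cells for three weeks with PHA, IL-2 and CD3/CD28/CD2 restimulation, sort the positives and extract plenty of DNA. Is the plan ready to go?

Sort the CD11a-positive cells from her uncultured blood mononuclear cells, before anything goes into a flask. Lines grown his way have no detectable surface LFA-1 even when the patient carries revertants, so he should expect an empty sort gate. Deficient cells proliferate normally with CD3/CD28, while revertant memory cells seem not to with either CD3/CD28 or PHA, though that rests on informal observation. He should accept the small yield, amplify *ITGAL* directly from the sorted cells, and sequence it for a restored allele or compensating mutation.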